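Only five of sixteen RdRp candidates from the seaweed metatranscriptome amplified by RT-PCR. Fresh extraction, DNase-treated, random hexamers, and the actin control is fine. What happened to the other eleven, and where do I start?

My best bet is that the eleven are scarce or absent in your fresh extraction. Many viruses in seaweed metatranscriptomes belong to patchily distributed epiphytes, such as diatoms and fungi, and actin only shows that abundant host RNA amplifies.

Start by mapping the reads back to all sixteen contigs, then test the failures on the original RNA or leftover library, with a successful candidate as a control. If only the original material amplifies, sampling is the likely explanation, so extract from several pooled pieces without extra washing.

If the failures have the lowest coverage, suspect sensitivity. Use gene-specific reverse transcription, 100 to 200 bp amplicons and 40 cycles, with nested PCR as a fallback. Try cDNA diluted 1:10 too, since seaweed polysaccharides can suppress weak targets.

If they mostly resemble double-stranded RNA viruses, heat the RNA and primers to 95°C for three minutes and snap-cool before reverse transcription. The usual 65°C will not melt the duplexes.

Abrupt coverage changes or unsupported joins suggest misassembly. Redesign primers within a well-supported stretch of the RdRp and run an annealing gradient, which also addresses poor primers.

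Candidates found in the library but never in its source RNA may be reagent contaminants or cross-contamination, so check blanks and other samples from that run.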